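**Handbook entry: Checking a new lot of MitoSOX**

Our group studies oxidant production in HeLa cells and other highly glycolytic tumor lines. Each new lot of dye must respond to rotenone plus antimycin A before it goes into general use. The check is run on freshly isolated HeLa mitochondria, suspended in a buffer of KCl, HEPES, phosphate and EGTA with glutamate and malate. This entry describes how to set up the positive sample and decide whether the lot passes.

1. **Keep the usual buffer.** Intact glycolytic cells treated for hours may respond strongly to these inhibitors only when glucose is also withdrawn. Isolated mitochondria in this buffer have neither glucose nor glycolysis, so that concern does not apply.
2. **Add inhibitors to one aliquot and vehicle to another, with equal dye.** Glutamate and malate supply the electrons needed to make superoxide.
3. **Run the previous lot alongside.** Responses vary among labs, so verify yours directly.
4. **Accept the lot if both give a similar, clear rise.** This shows comparable sensitivity.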